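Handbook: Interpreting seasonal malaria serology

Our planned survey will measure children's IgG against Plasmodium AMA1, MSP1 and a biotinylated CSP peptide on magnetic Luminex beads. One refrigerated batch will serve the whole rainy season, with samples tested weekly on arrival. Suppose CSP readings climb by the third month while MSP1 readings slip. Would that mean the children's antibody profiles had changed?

That pattern alone would not establish a change. Beads carrying HIV or SIV antigens can gain or lose signal over weeks of refrigeration, particularly with biotinylated antigens. For malaria proteins, both drift and freeze tolerance need checking.

1. Block and suspend newly coupled beads in PBS (pH 7.4), 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. Immediately put single-use tubes at −80°C and keep others at 4°C. Freezing is the first option because HIV and SIV beads withstand one thaw.
2. At 24 hours, test both on one plate with freshly thawed control serum, serially diluted in triplicate. Disagreement beyond that of replicates suggests freezing harmed the beads.
3. Retest at four to six weeks alongside a fresh coupling. A new gap implicates storage, and the fresh beads identify which stock changed.
4. Plot controls separately for each antigen, because one plate factor cannot undo opposing shifts.
5. If all three preparations agree, accept refrigeration for that interval and trace any control drift to samples or detection reagents. If only the refrigerated beads moved, rerun early and late sera together on frozen aliquots before reporting a seasonal trend.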